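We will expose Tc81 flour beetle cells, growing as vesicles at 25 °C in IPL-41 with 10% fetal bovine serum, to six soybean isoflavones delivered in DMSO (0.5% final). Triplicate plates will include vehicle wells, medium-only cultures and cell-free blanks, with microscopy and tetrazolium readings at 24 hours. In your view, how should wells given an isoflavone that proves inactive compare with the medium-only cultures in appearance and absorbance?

Let's list what an inactive-compound well receives that a medium-only culture doesn't: DMSO, the isoflavone itself, and a dosing step.

We'll start with DMSO, which enters membranes and adds osmotic load. At 0.5% it is about 70 mM, and we might imagine that collapsing a hollow, fluid-filled vesicle. But it crosses membranes quickly, so the gradient is brief and any shrinkage should reverse long before we look. Real membrane damage generally takes a few percent, and insect cells commonly tolerate 0.5% for a day. To mislead us, these cells would have to be several times more sensitive than usual, and growing as vesicles gives us no particular reason to expect that. Our vehicle wells would also show any such injury, so we wouldn't blame it on an isoflavone.

Next, could the compound change the reading without affecting the cells? Some polyphenols reduce tetrazolium directly, and poorly soluble ones form crystals that scatter light. Soy isoflavones are fairly weak reductants, though, and they absorb mainly in the ultraviolet, well away from formazan. Serum also helps keep them dissolved. We'd expect a small background except perhaps at high doses, and including the compound in some cell-free blanks lets us subtract it.

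Finally, pipetting can break vesicles or distribute them unevenly. All wells share the same seeding, however, and gently mixing in a dose adds little shear, so we'd expect some scatter without a consistent difference between groups.

So wells given an inactive isoflavone should look like the medium-only cultures, with intact, rounded vesicles of similar size and number and no extra debris. Their blank-corrected absorbance should be close to 100% of the medium-only value, within ordinary well-to-well variation, and the vehicle wells should match both. We can go ahead as planned, and read a clear drop below vehicle, accompanied by damaged vesicles, as an effect of the isoflavone.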